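Dear student,

A complementation test is meant to show that restoring a gene repairs a mutant. With one plant Golgi phosphate transporter, normal expression stops the mutant's excessive phosphate loss, but heavy expression doesn't, probably because stray copies at the cell surface export phosphate themselves. A surplus can acquire an activity of its own and confuse the readout.

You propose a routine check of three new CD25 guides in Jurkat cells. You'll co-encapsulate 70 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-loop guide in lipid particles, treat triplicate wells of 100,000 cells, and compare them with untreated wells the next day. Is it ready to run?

Your test also assumes that an abundantly expressed protein works only at its intended address. For the transporter that was the Golgi, and for MPH it is the guide. In excess, MPH can activate a promoter without being targeted, possibly through unbound copies. Whereas the botanist rejects a good construct, you could accept a bad guide.

So add a pilot. Package each RNA alone, hold dCas9-VP64 at 80 ng and guide at 100 ng, and take MPH from 100 ng down to 0.1 ng, then zero. Expect to need only about 0.6 ng. Compare targeting and scrambled MS2-loop guides throughout, and choose the least MPH giving nearly maximal separation with little background. Then test your three at that ratio, keeping the scrambled control.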